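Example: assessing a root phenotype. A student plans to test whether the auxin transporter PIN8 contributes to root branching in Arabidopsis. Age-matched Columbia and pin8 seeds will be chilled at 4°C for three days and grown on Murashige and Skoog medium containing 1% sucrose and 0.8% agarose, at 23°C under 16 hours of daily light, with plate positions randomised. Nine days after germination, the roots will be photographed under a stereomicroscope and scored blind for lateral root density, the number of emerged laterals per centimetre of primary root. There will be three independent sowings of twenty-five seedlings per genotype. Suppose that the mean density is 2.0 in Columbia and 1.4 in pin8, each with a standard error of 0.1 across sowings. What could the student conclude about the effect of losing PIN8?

A lateral root begins as founder cells in the pericycle, develops into a primordium, and crosses the overlying tissues before it can be counted. Any primordium that stalls or is still inside the root on day nine is left out. A lower count can therefore reflect reduced initiation or slower development and emergence. This leaves the affected stage open, but either route is a real reduction in emerged branching at that age.

The count is then divided by primary root length, so a longer mutant root could lower density without any loss of laterals. To turn 2.0 into 1.4 by that route alone, pin8 roots would have to be about 43% longer, for example 10 cm against 7 cm. That would be a conspicuous phenotype in age-matched seedlings grown together, and nothing here suggests it. Much shorter roots could also lower density because the unbranched tip occupies more of their length, but this too would require an obvious growth defect. Both lengths and counts are already recorded to calculate density and can simply be reported alongside it.

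The final difference is 0.6 laterals per centimetre, with a standard error of about 0.14, so it is roughly four times its uncertainty. The student can conclude that pin8 seedlings have about 30% lower emerged lateral root density under these conditions, supporting a positive contribution of PIN8 to root branching. Complementation or a second allele would secure the attribution to the gene, and counting primordia would identify the stage affected.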